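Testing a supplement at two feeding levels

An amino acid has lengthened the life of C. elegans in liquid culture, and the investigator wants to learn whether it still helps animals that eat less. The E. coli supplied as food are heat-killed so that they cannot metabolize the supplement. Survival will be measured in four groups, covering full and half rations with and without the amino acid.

Most people would dispense hatchlings straight into all four conditions, expecting a slight delay on less food. However, halving heated bacteria can arrest larvae as dauers, even though live bacteria may allow about thirtyfold dilution. Two groups could yield no adults.

Instead, rear one population on a ration known to produce adults, then wash the young adults and assign the four treatments. The threshold is poorly documented, so if restriction must begin earlier, first follow larvae on the reduced ration of your own batch for a week. Proceed only if nearly all mature.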